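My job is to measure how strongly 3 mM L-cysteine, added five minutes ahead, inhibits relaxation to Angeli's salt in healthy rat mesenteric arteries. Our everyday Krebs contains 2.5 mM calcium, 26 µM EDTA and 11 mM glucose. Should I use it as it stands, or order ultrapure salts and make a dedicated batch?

I'll be trapping a reactive species, so impurities that react with it could hide the trap's effect. Cysteine can indeed fail against Angeli's salt in these arteries, probably because trace copper oxidises the released nitroxyl to nitric oxide, which goes on relaxing the vessel.

But that failure belongs to chelator-free buffer. Ours already has the conventional amount of EDTA, and this is the very donor and tissue in which EDTA restores inhibition. My experiment is also its own positive control. Special salts have no problem to solve.

I'll use the everyday Krebs, record full paired curves, and report the changes in pEC50 and maximal relaxation with confidence intervals, taking a drop in either as inhibition.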